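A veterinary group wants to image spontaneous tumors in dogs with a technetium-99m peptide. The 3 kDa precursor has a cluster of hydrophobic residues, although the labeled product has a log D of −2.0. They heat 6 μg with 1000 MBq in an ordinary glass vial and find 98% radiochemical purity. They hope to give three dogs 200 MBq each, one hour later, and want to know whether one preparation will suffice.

**Question 1. How much activity should the group count on?**

They should provisionally expect less than one dose. Usable activity equals starting activity × recovery × purity × decay factor. Ignoring recovery gives 1000 × 0.98 × 0.89, or about 870 MBq. Yet ordinary glass can keep more than four fifths of a peptide like this at such a low mass, leaving under about 175 MBq. Hydrophobic patches can stick even when the whole molecule prefers water, and the purity test never samples what is stuck. A calculation from generic glass binding capacity may predict only half the loss or less.

**Question 2. What should they change, and how will they know it worked?**

They should move to silanized vials and try 6, 15 and 30 μg at the planned volume and heating, keeping an untreated vial as a reference. For each, they assay the withdrawn solution and the drained vial. Recovery is the withdrawn activity, corrected for decay, divided by the starting activity. Three doses require about 70% recovery, plus a handling margin. Evidence for the size of the loss is sparse, and neither change guarantees full recovery. If the reference vial releases nearly everything, it can stay in use.

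**Question 3. Should the added peptide be removed before imaging?**

They should decide only after measuring biodistribution at several molar activities and recording the mass given to each animal. Some unlabeled peptide probably fills sites outside the tumor, whereas too much competes inside it, so either extreme can lower uptake. The amount in nmol is 1000 × μg / molecular weight, making 15 μg equal to 5 nmol. Dividing 1000 MBq by this gives 200 GBq/μmol. An optimum from another tracer or species cannot be assumed. They should pick a mass that recovers reproducibly within their own useful range, then verify it in a full batch.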